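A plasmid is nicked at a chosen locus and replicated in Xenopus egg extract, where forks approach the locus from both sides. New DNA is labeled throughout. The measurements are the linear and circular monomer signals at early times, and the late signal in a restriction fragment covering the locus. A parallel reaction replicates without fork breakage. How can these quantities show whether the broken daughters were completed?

Suppose N plasmids replicate and a fraction f suffer collapse.

1. Each collapse produces one linear and one circular daughter, whereas other plasmids produce two circles. Thus L = fN and C = (2 − f)N.
2. Eliminating N gives f = 2L/(L + C). Sample early, because repair removes linear molecules.
3. Without repair, only (2 − f)N of the 2N daughters supply the spanning fragment. Its expected relative signal is therefore 1 − f/2.
4. If a fraction r of broken daughters is completed, the signal becomes S = 1 − f/2 + rf/2.

Obtain S by normalizing to a control fragment and the unbroken reaction, then test for an excess over baseline, allowing for replication efficiency.

That excess, rf/2, seems to reward adding Cas9 nickase targets to increase f. However, r also depends on the design. Five tandem targets can break most plasmids while driving r to roughly zero, perhaps because Cas9 stays attached. Intermediate numbers are untested.

Therefore use one target with about six replicates, or raise f using enzyme-free tandem nicks shielded from ligation by flanking Tet repressor.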